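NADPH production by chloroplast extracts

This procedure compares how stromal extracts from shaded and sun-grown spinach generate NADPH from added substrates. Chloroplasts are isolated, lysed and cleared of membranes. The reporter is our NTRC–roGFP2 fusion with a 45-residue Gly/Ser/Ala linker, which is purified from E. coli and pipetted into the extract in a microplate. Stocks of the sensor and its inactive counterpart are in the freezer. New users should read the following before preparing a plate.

A quick reading could mistake any change in roGFP2 fluorescence for a change in NADPH, so spend your effort on controls. The construct itself is suitable. Its long linker can prevent accumulation in chloroplasts or mitochondria when the protein must be imported, and a 30-residue version is then preferred. Here the sensor is added directly to a lysate and crosses no membrane.

1. Use the existing 45-residue stock, because shortening offers essentially no improvement in the NADPH response in vitro.
2. Take the dimer fraction, because the monomer is unresponsive.
3. Add NADPH to a test well to confirm activity. Dithiothreitol and peroxide cannot establish this, since roGFP2 responds to them even without active NTRC.
4. Run parallel wells with the mutant that has the same linker and four active-site serines in place of cysteines. These reveal effects that bypass NTRC.
5. Follow the 405/488 nm excitation ratio alongside wells without substrate, so that drift is visible.
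6. Fully reduce and oxidize the sensor in each extract, so that samples share a calibrated scale.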